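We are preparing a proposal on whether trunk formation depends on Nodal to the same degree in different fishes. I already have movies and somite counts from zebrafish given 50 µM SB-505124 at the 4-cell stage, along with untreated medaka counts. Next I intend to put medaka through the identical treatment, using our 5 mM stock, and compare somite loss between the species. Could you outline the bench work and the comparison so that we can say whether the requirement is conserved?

Identical treatment is the usual way to make a comparison fair, but here it could leave you no medaka somites to count. Medaka given this inhibitor before the blastula stage are reported to disintegrate. The cause is unknown, so you could not interpret those losses as a greater need for Nodal. Keep your zebrafish data and give medaka their own schedule.

1. Tease the clutches apart with forceps, sparing the chorions. Rear the eggs in 24-well plates at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.
2. Above all, withhold the drug until they are visibly blastulae, at stages 10–11 or roughly 6–8 hours old. Exclude any still at earlier stages. Start before gastrulation, or Nodal will already have acted and medaka may look falsely independent of it.
3. Expose them continuously to 7.5 µM. Multiply the final volume by the target concentration and divide by the stock concentration, which gives 1.5 µL of your stock per mL. Treat siblings with solvent alone.
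4. Photograph them every 5 minutes between about 8 and 45 hours of age, still at 28 °C. Score from late segmentation, because the yolk, oil droplets and filaments hide earlier changes.
5. Report disintegration as a separate outcome, and never enter it as zero somites. Intact treated embryos should lack somites and have severe central nervous system defects, frequently with cyclopia.
6. If treated embryos collapse while siblings thrive, look at the dosing stage first. For weak defects, alter only the concentration.
7. Compare each species with its own controls. Somite loss in both supports a conserved requirement, but differences in severity could reflect dose, timing or uptake.

Support for the medaka recipe is limited to one strain in one laboratory. Budget for a small grid of starting stages and doses to confirm survival and consistent defects in your fish.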